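A veterinary microbiologist would naturally take a normal drug-target sequence to mean a susceptible bacterium. Yet Mycoplasma bovirhinis often carries a divergent second version of the gene, which standard primers skip, and the telling mutation may sit there alone. A clean signal from one variant says nothing about variants that an assay cannot recognise.

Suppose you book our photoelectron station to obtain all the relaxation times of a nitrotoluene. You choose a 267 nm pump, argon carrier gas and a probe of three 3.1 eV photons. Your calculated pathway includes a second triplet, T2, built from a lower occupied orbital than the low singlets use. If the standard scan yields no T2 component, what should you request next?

As with the primers, good signals from some states cannot certify coverage of the rest. Your singlets correspond to the ordinary gene and T2 to the divergent one. Ejecting its excited electron leaves a deep hole, and hence a cation state that 9.3 eV may not reach. This is the probable, still unconfirmed, origin of missing steps in such molecules. Calling T2 too brief to see could erase the slowest stage on the way to the lowest triplet.

Since T2 may be long-lived but undetectable, please don't request finer delays. Send us each state's calculated gap to its correlated cation, at the excited state's geometry. For gaps around 9.3 eV or above, request the extreme-ultraviolet line and inspect high binding energies. Before that visit, book transient absorption in an alkane at 267 nm, with magic-angle polarization and good coverage of the few-picosecond range.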